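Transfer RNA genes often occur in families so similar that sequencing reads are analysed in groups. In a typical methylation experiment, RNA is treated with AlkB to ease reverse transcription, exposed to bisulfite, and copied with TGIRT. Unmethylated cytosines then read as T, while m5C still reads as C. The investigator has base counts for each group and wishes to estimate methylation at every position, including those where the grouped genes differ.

Begin by asking what base each transcript originally had. A family member encoding U might seem able only to lower the C count. Yet certain modified uridines, notably acp3U at 20, 20a and 20b, escape AlkB and frequently appear as C after copying by TGIRT. Greater depth and more replicates reproduce this error, and unmodified spike-ins lack the base that causes it.

First, prepare untreated and AlkB-only libraries alongside the bisulfite library. Second, tabulate the encoded bases of all expressed members and mark positions containing both C and T.

Third, use distinguishing bases elsewhere to find f, the proportion of AlkB-only reads from C-encoding members. The position under examination must play no part in this assignment.

Fourth, determine e, the frequency of C calls among U-encoding transcripts never exposed to bisulfite. Obtain it from your own libraries, as it depends on reaction conditions. Where members are indistinguishable, families with only U at that position can reveal the signature. Mismatches unaffected by AlkB point towards acp3U, while those lost from C-encoding members point towards m3C.

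Fifth, compare the observations with the approximate model:

C/(C+T) ≈ f·m + (1−f)·e

The quantity m is the conversion-resistant fraction of true cytosines. With f = 0.25 and e = 0.4, for example, retention reaches 30% even when m is zero. Dividing by f would give an impossible 120%, so that shortcut requires negligible e. A methylation call needs either a clear excess over the uridine term or retained C in reads independently traced to C-encoding genes.

Finally, examine the context. Positions 34, 38, 48–50 and 72 have precedent, whereas consecutive retained Cs in other stem positions suggest poor conversion, and 5′ signals may result from trimming. Leave an unsupported mixed position out of the m5C map and attribute it provisionally to uridine misreading. Sequencing alone cannot prove that the base is acp3U, which requires independent evidence such as mass spectrometry.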